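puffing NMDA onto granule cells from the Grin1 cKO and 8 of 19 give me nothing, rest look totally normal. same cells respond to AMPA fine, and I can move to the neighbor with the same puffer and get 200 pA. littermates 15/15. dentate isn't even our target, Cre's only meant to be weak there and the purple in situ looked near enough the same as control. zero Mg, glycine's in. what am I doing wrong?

Probably nothing. Those eight cells have most likely lost Grin1 through mosaic Cre activity in the dentate. Weak Cre means that fewer cells recombine, but each cell that loses both copies ends up with no functional NMDA receptors. The normal AMPA responses, responsive neighbors and 15/15 littermates argue strongly against the puffer, solutions or cell health.

The in situ doesn't contradict this. The purple precipitate saturates, and in a layer that densely packed, positive cells probably hide negative ones, so staining can look nearly normal despite substantial deletion. If the probe lies outside the floxed region, it may also detect leftover transcript in deleted cells.

The quickest independent check is PCR for the recombined allele on microdissected dentate, with your target region and Cre-negative tissue as controls. Take care to exclude neighboring Cre-positive tissue. Run ear or tail DNA too, because germline recombination can leave you with flox/null animals that need only one more hit. For evidence cell by cell, use fluorescent in situ with a probe confined to the floxed sequence and a nuclear stain, and count negative granule cells on thin confocal sections.

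On the rig, stimulate the perforant path in picrotoxin and record at -70 and +40 mV in normal Mg. The nonresponders should have an AMPA EPSC but no slow, APV-sensitive component. If you have a Cre reporter in the cross, patch labeled and unlabeled neighbors, bearing in mind that the reporter needs only one recombination event while the knockout needs two. Keep all eight cells in the dataset, and note each mouse's age, since recombination can spread over time in some lines.

For now, treat the dentate as partly knocked out, even if dentate-dependent behavior is normal. Report 8 of 19 cells with the number of mice and an exact 95% interval (about 20 to 67%, wider if cells cluster by mouse), since an average current would hide the split. If your interpretation needs the dentate intact, try younger animals and verify cell by cell that it is spared, or switch to AAV-Cre in your target region.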